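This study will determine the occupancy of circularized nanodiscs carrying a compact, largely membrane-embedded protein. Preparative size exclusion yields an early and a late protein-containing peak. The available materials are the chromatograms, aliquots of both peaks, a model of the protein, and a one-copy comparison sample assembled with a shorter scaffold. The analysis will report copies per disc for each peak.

The customary first pass would label the early peak as two copies and anything matching the comparison sample as one. We will rely on neither inference. Within a belt of fixed length, additional protein displaces lipid, so doubly occupied discs can run late and overlap singly occupied discs with a shorter scaffold.

We will first compare the width of two proteins with the bilayer diameter, taken as the disc diameter minus 2 nm. Remaining lipids will be estimated as N = 2(A − nP)/a, for enclosed area A, copy number n, pore-inclusive footprint P and a = 0.6 nm². If the pair spans the bilayer and removes much of its lipid, the late peak will provisionally be designated two-copy.

Because support for this ordering is limited, final assignments will rest on copies counted in cryo-EM class averages of each separate pool. Calibrated densitometry will supply a cross-check, with n equal to twice the protein-to-scaffold molar ratio. Total mass will not be decisive. The comparison sample will also be imaged for shrinkage, lipid loss and altered conformation.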